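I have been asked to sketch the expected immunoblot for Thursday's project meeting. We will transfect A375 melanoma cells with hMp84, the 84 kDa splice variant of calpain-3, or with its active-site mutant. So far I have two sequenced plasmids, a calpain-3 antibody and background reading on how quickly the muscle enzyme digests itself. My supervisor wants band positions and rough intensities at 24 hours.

My first impulse is to draw a shredded wild type beside one heavy mutant band. But what does the mutation actually remove? It stops only the cuts the enzyme makes itself. Other proteases can still reach the sites, and my reading concerns a different isoform, whose autolysis may be much faster.

For hMp84 in melanoma cells, I should draw substantial, comparable 84 kDa bands. Both lanes get the same fragments, including a major one near 60 kDa, equal or somewhat lighter in the mutant. I still expect essentially only the wild type to reduce cell numbers and cause detachment.

The support for this is limited and qualitative, and the other proteases are only inferred, so I need our own check. I will run both constructs beside empty vector, keep floating and attached cells separate, and divide fragment signal by fragment plus full-length signal. An unchanged fraction would point to other enzymes, and a partial drop to both routes. I will also lyse parallel wells directly in denaturing buffer and test activity by substrate cleavage.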